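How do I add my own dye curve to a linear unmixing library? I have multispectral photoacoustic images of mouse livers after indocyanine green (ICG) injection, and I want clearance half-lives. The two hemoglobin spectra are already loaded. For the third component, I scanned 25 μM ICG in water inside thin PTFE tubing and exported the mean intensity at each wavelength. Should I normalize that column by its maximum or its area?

Either scaling works, but a wrong shape can bias your half-lives. ICG in water adsorbs onto PTFE and probably aggregates, giving more equal bands and a peak about 20 nm too red. Rescan alongside copper and nickel sulfate in matching tubes. Calibrate with copper's absorbance-to-signal ratio, and confirm that nickel recovers its cuvette spectrum. If only ICG forms a ring and shifts, discard that column. Try a serum-like medium or different tubing, requiring a filled cross-section and agreement with that solution's cuvette curve. Albumin also moves the peak to about 800 nm, so position alone validates nothing.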